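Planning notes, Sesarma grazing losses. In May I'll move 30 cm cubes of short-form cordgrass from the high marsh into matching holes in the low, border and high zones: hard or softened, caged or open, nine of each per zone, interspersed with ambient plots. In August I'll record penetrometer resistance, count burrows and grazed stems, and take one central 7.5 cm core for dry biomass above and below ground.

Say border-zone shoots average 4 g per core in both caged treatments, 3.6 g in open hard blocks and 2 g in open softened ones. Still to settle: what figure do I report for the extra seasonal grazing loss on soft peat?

From the plant's side, May brings severed rhizomes at the block edges, a spell in the air and then a new flooding regime. That could slow growth, but plants in all four treatments go through the same move, and your central core sits about 11 cm from the nearest cut face. To mimic your result, handling or softening would have to cost the soft blocks nearly half their shoots. Both caged treatments reach 4 g, which argues strongly against that.

A crab, meanwhile, meets a seam around each block that might make digging easier. Hard blocks have that seam too, yet lose only 0.4 g, so it is unlikely to explain the contrast. Your August penetrometer readings will show whether the blocks stayed distinct in hardness, while burrow and grazed-stem counts, set beside the ambient plots, will show whether transplanting attracted unusual activity.

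Report an extra loss of 1.6 g of dry shoot biomass per core on softened peat in the border zone, from May to August. That is the soft-peat loss of 2.0 g minus the hard-peat loss of 0.4 g. Relative to caged plants, the losses are 50% and 10%, a difference of 40 percentage points. With a core area of about 44 cm², this is roughly 360 g per square metre. Take the interval from the hardness by caging interaction, and describe the figure as August standing biomass lost to grazing, since it includes forgone growth as well as tissue eaten.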